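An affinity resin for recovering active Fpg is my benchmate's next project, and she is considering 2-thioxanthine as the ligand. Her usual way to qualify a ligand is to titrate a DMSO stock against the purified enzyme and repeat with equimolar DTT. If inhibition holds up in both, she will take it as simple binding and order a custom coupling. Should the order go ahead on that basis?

Hold the order until she has checked the stock for disulfide by LC-MS, compared zinc release rates with and without DTT using the indicator PAR, and assayed 0.2 mM compound with and without 1 mM TCEP added before enzyme. DMSO stocks of 2-thioxanthine form a disulfide that oxidises Fpg's finger and drives out zinc. Equimolar thiol slows that loss only modestly at 10 mM compound, so her routine would pass an oxidant as a binder. She should expect disulfide, zinc loss and substantial TCEP protection, and on seeing them choose another ligand.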